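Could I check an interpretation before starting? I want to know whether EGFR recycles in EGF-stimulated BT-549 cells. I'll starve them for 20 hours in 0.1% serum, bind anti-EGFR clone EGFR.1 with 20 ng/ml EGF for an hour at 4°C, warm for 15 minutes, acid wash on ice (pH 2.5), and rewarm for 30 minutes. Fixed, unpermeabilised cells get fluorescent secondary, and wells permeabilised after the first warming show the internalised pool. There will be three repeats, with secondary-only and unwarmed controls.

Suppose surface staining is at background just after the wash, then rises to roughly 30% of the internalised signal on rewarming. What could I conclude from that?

The secondary antibody sees only exposed primary antibody, and the acid wash has reduced that to background. Newly synthesised receptor carries no label, so signal appearing on rewarming most simply represents labelled receptor returning from inside the cell.

One concern is that the bivalent antibody could itself drive uptake or alter sorting. To overturn the conclusion, it would have to create a return route that EGFR otherwise lacks. That is unlikely: EGFR.1 is used as a tracer compatible with EGF binding, 20 ng/ml EGF drives rapid uptake by itself, and extensive crosslinking tends to favour degradation. The secondary cannot crosslink trafficking receptors because it is added after fixation. A modest effect on rate remains possible.

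Antibody could also dissociate in endosomes or be degraded, and returned receptor could be internalised again. These losses would lower the signal, so they cannot explain its rise.

The result would support recycling of EGFR in EGF-stimulated BT-549 cells, with roughly 30% of the internalised label back at the surface at 30 minutes, assuming matched imaging and background subtraction. This is a net figure that probably understates total return. Antibody-only wells would be needed only for the further claim that EGF causes or changes the recycling.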